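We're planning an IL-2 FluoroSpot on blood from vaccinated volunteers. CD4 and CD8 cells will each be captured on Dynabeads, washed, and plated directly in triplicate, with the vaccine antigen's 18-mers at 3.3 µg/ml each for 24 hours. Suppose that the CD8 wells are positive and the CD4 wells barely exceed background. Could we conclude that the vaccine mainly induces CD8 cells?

You would be ranking two populations after stripping both of their companions and stimulating them identically. If one tolerates those conditions less well, its handicap looks like weak immunity.

In IFN-γ ELISPOT, bead-bound CD8 cells roughly match CD4-depleted PBMCs. CD4 counts, on scant evidence, drop about threefold with capture, possibly from losing accessory cells, and similarly at your dose, for unknown reasons. For IL-2 this is only a suspicion, but it could produce your supposed result, so the conclusion wouldn't be safe.

Try one anti-CD8 separation, which supplies both assays without splitting the blood. Plate the bound cells at 3.3 µg/ml per peptide, and read CD4 responses from the unbound fraction at 0.33. Before ranking the subsets, titrate both fractions in known responders with matched DMSO, and check that bound CD8 cells give as many IL-2 spots as CD4-depleted PBMCs from equal starting numbers.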